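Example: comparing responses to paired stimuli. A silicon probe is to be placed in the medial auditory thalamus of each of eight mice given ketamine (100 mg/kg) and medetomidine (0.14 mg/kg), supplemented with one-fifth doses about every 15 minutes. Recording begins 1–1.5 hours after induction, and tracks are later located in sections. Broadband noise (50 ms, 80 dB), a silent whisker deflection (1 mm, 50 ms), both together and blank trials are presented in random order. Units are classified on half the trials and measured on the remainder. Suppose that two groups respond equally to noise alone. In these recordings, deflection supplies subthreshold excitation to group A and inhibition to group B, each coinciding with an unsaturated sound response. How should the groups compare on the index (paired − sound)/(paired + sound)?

If this comparison misled you despite clean blanks and correctly placed tracks, I would first suspect something shared by every trial, which is the anaesthetic. Ketamine blocks NMDA receptors and medetomidine alters thalamic state, so the strength of whisker influences could differ from that in an awake mouse. To change your predicted ordering, though, the drugs would have to abolish or reverse those inputs, and the excitation and inhibition you describe are already the ones present in these recordings. Anaesthesia therefore limits how far you can generalise, without changing the prediction. Fluctuations between supplements should fall about equally on sound and paired trials because their order is random.

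The other step those controls would miss is turning synaptic input into counted spikes. Added excitation could go unseen if firing were at its ceiling or if it arrived at the wrong time, but your responses are unsaturated and the inputs coincide. Inhibition in thalamic cells can be followed by rebound bursts, so a long counting window could dilute group B's suppression. Reversing its sign would require the extra rebound spikes to outnumber those lost, which is unlikely in a window matched to the sound response. Classifying and measuring on separate trials also prevents selection noise from manufacturing the difference.

You should expect group A to have a positive index and group B a negative one, so A exceeds B. In A, excitation too weak to evoke spikes alone adds to the sound input and carries the cell over threshold more often. In B, inhibition removes spikes that the sound would have evoked. The magnitudes need not be symmetrical and cannot be predicted from these details, but for illustration, a sound response of 10 spikes per second rising to 13 gives about +0.13, while one falling to 7 gives about −0.18.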